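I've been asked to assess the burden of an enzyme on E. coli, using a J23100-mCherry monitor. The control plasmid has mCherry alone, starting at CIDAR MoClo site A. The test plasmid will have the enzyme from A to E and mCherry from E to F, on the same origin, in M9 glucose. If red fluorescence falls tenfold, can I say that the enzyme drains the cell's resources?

My monitor's promoter won't have the same bases in front of it in test and control. A very short promoter is sensitive to that stretch, probably because polymerase contacts it too, so the measuring device itself may change.

J23100 drops roughly twelvefold when its four-base scar goes from A to E. That alone could supply my whole result, and I'd be condemning a harmless enzyme.

So no, I couldn't. I need mCherry behind the same junction in both plasmids, preferably A, with the enzyme second and its expression confirmed. If the order is fixed, I'll use a site E control. Should that be too dim, I'll screen two plates of random 36-base spacers behind E for the original brightness, because designed spacers aren't dependable, and put the same retested, sequenced spacer in both plasmids.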